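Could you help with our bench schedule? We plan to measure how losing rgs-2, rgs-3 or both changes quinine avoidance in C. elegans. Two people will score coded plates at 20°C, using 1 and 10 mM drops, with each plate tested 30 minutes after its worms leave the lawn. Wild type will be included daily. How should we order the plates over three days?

Before ordering them, notice that you're allowing mild and severe defects the same time to reach a testable state. If severity slows that approach, a cutoff that fits the mild cases reports the severe one as a total loss. Enzymologists meet this with proteins that burst bacteria: a damaged variant may idle past the end of a short assay, then kill about as well as the original.

Here the idling happens off food, probably while hunger brings excessive sensory signaling down into a useful range. Your schedule would catch the singles after that lag and the double within it, and you'd report that losing both genes blunts avoidance.

The change from seeming defective to being hypersensitive takes about 30 minutes in the singles but 45–60 in the double, so matching the wait doesn't protect you. Build each day around tests at 10, 30, 45 and 60 minutes, with separate plates for each. Put all four genotypes at every point, since wild type also changes, and test buffer alongside both doses. Shuffle the genotype order and stagger transfers so that no plate waits for a scorer. Fourteen animals per condition daily will take you past 40. Leave room for later points in case a curve hasn't leveled off.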